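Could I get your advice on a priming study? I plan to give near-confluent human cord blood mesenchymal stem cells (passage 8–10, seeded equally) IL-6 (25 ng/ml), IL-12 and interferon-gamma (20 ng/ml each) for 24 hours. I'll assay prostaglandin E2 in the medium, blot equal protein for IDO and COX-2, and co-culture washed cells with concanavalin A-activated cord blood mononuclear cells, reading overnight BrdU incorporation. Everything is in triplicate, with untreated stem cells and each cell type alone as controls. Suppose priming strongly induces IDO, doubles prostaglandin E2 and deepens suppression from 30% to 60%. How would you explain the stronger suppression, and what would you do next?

Priming could change the number of live stem cells as well as their activity. However, explaining doubled prostaglandin E2 by growth would require roughly twice as many cells, which is implausible in equally seeded, near-confluent cultures over 24 hours. Substantial death would tend to weaken suppression, and IDO induction on an equal-protein blot already shows a change within the cells. A viable count at co-culture is sufficient.

Cytokine carryover could affect the mononuclear cells directly, but washing should leave too little to explain the effect. Stem cells also incorporate BrdU, although crowded cultures should contribute little beside activated lymphocytes, and the stem-cell-only controls measure this.

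The likeliest explanation is therefore that priming made the cells more immunosuppressive. Interferon-gamma induces IDO, which depletes tryptophan and generates kynurenines, while prostaglandin E2 restrains T cells through EP2 and EP4 receptors. Their contributions remain to be established, so the next step is to repeat primed and unprimed co-cultures with an IDO inhibitor such as epacadostat, a COX-2 inhibitor such as NS-398, and both, including drug-treated mononuclear cells alone. Kynurenine and prostaglandin E2 measurements would confirm blockade. Narrowing of the gap between primed and unprimed suppression would identify the responsible pathway, with IDO the leading candidate.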